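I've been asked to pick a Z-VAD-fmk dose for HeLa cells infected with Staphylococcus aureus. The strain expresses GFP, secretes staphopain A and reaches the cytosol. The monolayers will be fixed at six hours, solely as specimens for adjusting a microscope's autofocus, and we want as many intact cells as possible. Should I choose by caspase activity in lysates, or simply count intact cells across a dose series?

Here is one inhibitor in a system with two possible targets, where the intended one can collect credit for both. Z-VAD-fmk inhibits purified staphopain A, which itself promotes apoptosis-like death, so some protection might come from blocking the bacterial enzyme. That would undermine a claim about caspases, even with equal bacterial counts.

But that mistake requires a claim about mechanism, and these slides are only for focusing. An intact cell serves equally well whichever enzyme was blocked. I'll run the ordinary dose series alongside vehicle, count intact cells at six hours, and take the lowest dose that gives the best preservation.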